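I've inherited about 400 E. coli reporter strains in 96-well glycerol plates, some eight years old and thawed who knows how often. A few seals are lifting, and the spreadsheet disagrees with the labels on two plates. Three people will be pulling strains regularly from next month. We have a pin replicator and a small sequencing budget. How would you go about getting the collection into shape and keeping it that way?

Build a clean master set now, and let people pull only from a working copy. First photograph every plate and save the spreadsheet untouched. Keep the originals on dry ice and peel the seals while frozen, since liquid on seals spreads strains between wells.

Pin onto selective agar, sterilising and cooling the pins between plates. Rescue missing strains by scraping the well into plain LB, then plating on selection. Streak to single colonies anything that looks mixed, sat under a lifting seal or came from the disputed plates. Grow overnight in selective LB, add glycerol to 15 to 20%, and make three foil-sealed sets for -80 °C: master, working and a backup in another freezer. Leave a different pattern of empty wells in each plate to reveal contamination, swaps and rotation. Keep the originals.

Spend the sequencing on the disputed plates first. Sanger reads across the promoter from four to six asymmetrically placed wells should show whether they were swapped, rotated or shifted. If there's no pattern, quarantine them and verify strains as needed. Then spot-check three wells from each other plate.

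Give one person charge of the masters and spreadsheet. Have users scrape frozen wells, log each pull and keep their own tubes of favourites. Replace the working set yearly, and sequence any strain before a paper depends on it.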